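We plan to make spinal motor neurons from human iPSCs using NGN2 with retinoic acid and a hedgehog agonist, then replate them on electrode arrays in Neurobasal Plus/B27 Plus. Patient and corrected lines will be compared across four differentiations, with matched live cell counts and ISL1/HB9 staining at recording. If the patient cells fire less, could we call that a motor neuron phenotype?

Unequal survival can mimic reduced activity, but your matched counts cover that.

You are putting newly specified cells into a complex medium, which can mislead when its cues pull them away from the intended fate. Forebrain NGN2 neurons suffer this way: immediate Plus turns them posterior, possibly via retinoids, so they need patterning before induction and then a retinoid-free first week after replating.

Your intended fate is spinal, however, and so is already posterior. The delay is unnecessary for these neurons. Go directly into Plus as planned, and if the difference holds across differentiations, report it as reduced firing in the patient's motor neurons relative to their corrected controls.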